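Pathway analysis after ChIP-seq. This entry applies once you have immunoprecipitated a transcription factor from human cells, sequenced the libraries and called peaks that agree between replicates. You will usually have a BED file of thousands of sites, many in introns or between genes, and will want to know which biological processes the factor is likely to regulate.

1. Give peaks within 5 kb of a transcription start site to the nearest gene, their likeliest target.
2. Assign distal peaks through pooled enhancer-gene links (ChIA-PET contacts, CAGE and DNase correlations), because enhancers can skip genes.
3. Keep original enhancer boundaries, since extending them to 1 kb hurts more often than it helps.
4. Send every unlinked peak to the nearest start site. This matters most: catalogs are so incomplete that dropping these peaks forfeits the links' advantage.
5. Test with Poly-Enrich, which corrects for each gene's assigned sequence length.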